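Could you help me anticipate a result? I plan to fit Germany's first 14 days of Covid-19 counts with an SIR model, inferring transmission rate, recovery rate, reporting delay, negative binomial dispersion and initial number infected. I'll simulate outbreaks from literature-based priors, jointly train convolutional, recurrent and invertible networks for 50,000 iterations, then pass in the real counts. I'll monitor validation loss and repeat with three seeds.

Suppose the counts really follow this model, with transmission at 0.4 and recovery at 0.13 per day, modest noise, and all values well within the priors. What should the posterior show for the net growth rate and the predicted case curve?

The posterior for net growth should concentrate near 0.27 per day, a doubling time of about 2.6 days. The predicted curve should follow the counts closely, rising roughly 30-fold between days 1 and 14, with bands that widen in absolute terms as cases grow.

Almost everyone is still susceptible this early, so the slope of log counts measures transmission minus recovery. Fourteen points with modest noise should fix that to within roughly a few hundredths per day.

The individual parameters will be less well determined. Transmission and recovery will form a positively correlated ridge, and reporting delay will trade off against the initial number infected. Could that spoil the rest of the fit? It would matter if points along those ridges gave different growth rates or 14-day curves, but they give nearly the same ones. An invertible network can represent such correlations, and your data lie well within its training range, so weakly identified parameters simply retain much of their prior spread. Compute growth and predicted curves from joint posterior draws, and expect the three seeds to agree closely.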